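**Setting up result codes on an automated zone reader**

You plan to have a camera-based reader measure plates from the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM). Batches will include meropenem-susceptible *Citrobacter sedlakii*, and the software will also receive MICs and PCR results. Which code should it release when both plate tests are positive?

Without a detected metallo-β-lactamase (MBL) gene, release "class unconfirmed, maintain precautions." However zones are measured, *C. sedlakii* with extra SED-1 gene copies can mimic an MBL. Do not automatically clear it, because low MICs and negative PCR also accompany real MBLs.

Trigger repeat mCIMs with imipenem and imipenem-relebactam separately, alongside KPC, NDM and negative controls, as no cutoff is established. Even partial zone recovery supports a serine enzyme, possibly a true carbapenemase. Sequence unresolved isolates. Keep the alert until follow-up argues against an MBL and serine carbapenemases are excluded.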